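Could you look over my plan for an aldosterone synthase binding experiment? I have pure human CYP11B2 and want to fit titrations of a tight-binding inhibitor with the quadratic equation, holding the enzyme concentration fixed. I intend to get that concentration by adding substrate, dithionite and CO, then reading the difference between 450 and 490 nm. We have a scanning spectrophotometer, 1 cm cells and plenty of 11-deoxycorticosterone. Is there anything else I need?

Base your concentration on the substrate-saturated enzyme without reducing it. Like CYP11B1, CYP11B2 is incompletely reduced by dithionite. Whatever stays ferric cannot bind CO, so your plan would fix too small a concentration in the fit and distort Kd.

Dilute a spare portion to around 1 µM and add 11-deoxycorticosterone to 400 µM, matching the additions in your blank. Look for a peak near 392 nm that further steroid does not alter. If a shoulder persists near 417 nm, check for leftover imidazole. Once the shift is clean, the stock in µM equals A393 × dilution / 0.096. This is a general P450 coefficient, and inactive heme can contribute.

For a second estimate, try 5 mM Cymal-5 in a portion without substrate. It allows complete CO complex formation in wild-type CYP11B1, but still needs testing in CYP11B2. Scan against the blank after dithionite and again after CO. If those absolute spectra show full conversion to about 448 nm, with no 392 or 420 nm feature, subtract them and use (ΔA450 − ΔA490) × dilution / 0.091. Anything less gives only a minimum. Run the inhibitor titrations on fresh enzyme without Cymal-5.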